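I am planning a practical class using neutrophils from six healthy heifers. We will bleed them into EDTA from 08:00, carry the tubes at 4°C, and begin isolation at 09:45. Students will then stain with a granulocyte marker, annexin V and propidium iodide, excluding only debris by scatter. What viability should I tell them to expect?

People often fear that tight gates will hide dying cells, but you are excluding only debris. The other question is the hold, since chilled specimens can keep reacting and lose their original form, given enough time. Mouse blood on ice can lose most of its arginine, probably by enzymatic conversion. In cattle blood, continuing apoptosis brings neutrophil viability down to about 80% by six hours, and lower by evening.

Your oldest tube, though, will wait only an hour and three quarters. That is comfortably within the three-hour working limit for healthy heifer blood at 4°C, in either EDTA or acid citrate dextrose. Keep your timetable, and tell the students to expect roughly 90% double-negative neutrophils, with some variation between preparations.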